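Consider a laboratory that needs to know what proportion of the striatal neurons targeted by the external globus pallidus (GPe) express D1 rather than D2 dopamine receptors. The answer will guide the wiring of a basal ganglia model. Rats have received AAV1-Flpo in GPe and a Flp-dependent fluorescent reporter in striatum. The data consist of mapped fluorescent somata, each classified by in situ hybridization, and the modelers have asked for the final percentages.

These percentages describe GPe targets only if the label arrived anterogradely. AAV1 can also enter striatal axons in GPe, which could inflate the D2 share. Discarding the data because that projection is so large would be premature, however, since this preparation appears to label predominantly recipients. Results across laboratories are mixed, and each should establish direction in its own material.

The test exploits a difference in distribution. Pallidal boutons are roughly five times denser in matrix than in striosomes, whereas neurons projecting to GPe are equally dense in both.

1. Review the viral preparation. A titer of 7 × 10^12 vg/mL can suffice, with the reporter injected a week later and more than two further weeks allowed for expression.
2. Obtain the retrograde pattern by injecting 5% FluoroGold at the same GPe site in other rats, at least four days before perfusion.
3. Obtain the anterograde pattern by labeling GPe axons separately. Verify that boutons contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also prefer matrix.
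4. Delineate striosomes by mu-opioid receptor staining. Match each to an adjacent matrix region of equal area within the reporter's spread.
5. Count somata and compute matrix/(matrix + striosome) for each animal, giving V for virus and T for tracer. A V close to T suggests retrograde labeling. A strong shift toward the bouton pattern supports transsynaptic labeling.
6. Treat every labeled striosomal cell as retrograde to obtain a rough contamination ceiling, (1 − V)/(1 − T). This assumes that retrograde AAV1 and FluoroGold sample neurons alike and that the reporter performs equally in both compartments.
7. Check for viral matrix preference by confirming that a constitutive reporter with the same capsid labels striosomes.

If the ceiling is low, supply it alongside the D1 and D2 percentages, describing the cells as putative recipients. If V resembles T, the percentages should not determine the model's wiring. Proof of input to any individual neuron requires optogenetic recording.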